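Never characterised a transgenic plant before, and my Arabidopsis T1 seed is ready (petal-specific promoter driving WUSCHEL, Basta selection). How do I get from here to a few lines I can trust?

Aim to start with 20 to 30 independent T1 plants and finish with three single-locus, homozygous T3 lines that agree. Allow about six months.

Sow around 100 mg of seed (5,000 seeds) on soil and stratify for three days at 4°C. Spray with roughly 120 mg/L glufosinate a week after germination, repeating twice at three-day intervals, with wild type to check the kill. Confirm survivors by PCR across the promoter/WUS junction, photograph their flowers and harvest each separately.

Plate about 100 T2 seeds per line on 10 mg/L glufosinate, keeping lines that segregate 3:1 for resistance. Grow ten survivors each and look for T3 families that are entirely resistant. One locus can still contain tandem copies and become silenced, so check expression in both generations by RT-qPCR on staged buds.

Trust a phenotype that recurs across lines, tracks expression and is absent from wild type grown alongside, all without herbicide. Confirm petal expression by in situ hybridisation, since buds also contain native WUS. A promoter reporter is easier, though less direct.

Keep weak and moderate lines too, because ectopic WUS can disrupt flowers enough to sterilise the strongest. Those may be maintainable as hemizygotes by crossing with wild type. If most lines arrest or set no seed, switch to dexamethasone-inducible WUS-GR under the same promoter.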